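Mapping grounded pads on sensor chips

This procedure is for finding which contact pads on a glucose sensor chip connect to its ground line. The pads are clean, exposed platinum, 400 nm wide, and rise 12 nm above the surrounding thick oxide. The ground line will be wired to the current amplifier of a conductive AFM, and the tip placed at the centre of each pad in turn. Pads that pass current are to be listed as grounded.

A height of 12 nm would call for care if you were judging a particle lying on a conductive substrate. In that arrangement, some setups show current on insulators until the tip is about 20 nm above the substrate, and the limit differs enough between labs that each should check its own. Here the tip is meant to touch the metal directly, and no intervening particle is being judged. An ordinary continuity test is appropriate, with no need for reference particles or a height cutoff.

1. Image the chip with the bias off and match the pads to the layout drawing. This ensures that each reading is assigned to the right pad.

2. Record the current with the tip withdrawn. This gives the noise level expected for an open circuit.

3. Set a current limit, touch the ground line's own terminal and sweep a small bias, such as −50 to +50 mV. This confirms that the tip and wiring conduct while protecting the tip coating.

4. Land at the centre of each pad with the same force and repeat the sweep. Keeping the force constant reduces variation in contact resistance. A connected pad should give a roughly straight line through the origin, or reach the current limit.

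5. Retest any silent pad at a second spot, since one poor contact can imitate a broken connection.

6. Return to the ground terminal periodically and at the end. A worn tip makes good pads look open, so if the response has disappeared, replace the tip and repeat the pads measured since the last good check.

7. Enter every pad with reproducible current clearly above the noise as connected to ground. Enter those that stay silent under a working tip as open.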